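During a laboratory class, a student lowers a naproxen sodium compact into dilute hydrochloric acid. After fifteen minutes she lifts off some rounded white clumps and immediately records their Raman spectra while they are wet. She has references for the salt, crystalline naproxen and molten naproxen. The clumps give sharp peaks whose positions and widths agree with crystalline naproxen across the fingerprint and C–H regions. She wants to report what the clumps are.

Question 1: When can comparison with a few Raman references give the wrong physical form, and does that apply here?

Answer: The trouble arises when a band matches the melt and is taken as proof of amorphous material. An unreferenced polymorph may share that band, so order must then be tested independently. These clumps instead match a measured crystal throughout the spectrum. Her assignment rests on a positive identification, and that ambiguity does not arise.

Question 2: How should she finish the analysis?

Answer: She should subtract the background, overlay the spectra and list the matching peaks in the normal way. Modest differences in relative height can come from crystal orientation, which leaves positions unchanged. The rounded outline is no objection, because crystals can form rounded aggregates. An additional test for order is unnecessary.

Question 3: What should her report say?

Answer: It should state that the clumps collected at fifteen minutes are crystalline naproxen free acid, matching the reference form. Because she measured them immediately while wet, the crystals cannot be attributed to drying.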